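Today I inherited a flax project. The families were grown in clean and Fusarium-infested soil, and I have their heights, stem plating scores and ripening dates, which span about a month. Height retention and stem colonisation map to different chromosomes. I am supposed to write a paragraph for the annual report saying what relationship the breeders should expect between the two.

Writing "separate loci, so uncorrelated" would overlook that month of variation in ripening. Both traits could follow development time. In Arabidopsis with Verticillium, slow families can be more stunted yet less colonised, so healthy looks can mildly favour fungal spread. Flax may differ, so I need its own numbers.

I will take days to maturity in clean soil (D), infested height divided by clean height (H), and colonisation (C), checking that plating was done at a matched stage. Timing alone predicts r(H,D) × r(C,D), which is positive if both are negative. I will compare that with the observed r(H,C) before writing anything.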